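A hasty reader would conclude that the implantation signal LIF cannot rescue certain mice with defective uterine glands and weak progesterone responses, since injection on the normal day fails. Yet their uteri become receptive a day late, and injection then works. Testing an impaired system on the normal timetable can turn a delay into apparent incapacity.

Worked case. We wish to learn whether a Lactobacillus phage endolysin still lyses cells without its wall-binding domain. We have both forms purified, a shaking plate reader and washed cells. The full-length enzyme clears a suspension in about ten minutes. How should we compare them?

The truncated enzyme corresponds to the mutant mouse, and ten minutes to the normal day. Stopping there could make a merely helpful domain appear essential. The remedy differs, though: the mice need a later dose, whereas here we need longer observation.

Impaired endolysins can give sigmoidal curves, lagging beyond an hour before lysing rapidly. For this truncation, that remains a possibility to test. Add both forms at equal molar concentration to cells at an optical density of 0.6, and record for at least three hours, or longer if still falling. Correct against enzyme-free wells, then report each form's lag separately from its maximal lysis rate.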